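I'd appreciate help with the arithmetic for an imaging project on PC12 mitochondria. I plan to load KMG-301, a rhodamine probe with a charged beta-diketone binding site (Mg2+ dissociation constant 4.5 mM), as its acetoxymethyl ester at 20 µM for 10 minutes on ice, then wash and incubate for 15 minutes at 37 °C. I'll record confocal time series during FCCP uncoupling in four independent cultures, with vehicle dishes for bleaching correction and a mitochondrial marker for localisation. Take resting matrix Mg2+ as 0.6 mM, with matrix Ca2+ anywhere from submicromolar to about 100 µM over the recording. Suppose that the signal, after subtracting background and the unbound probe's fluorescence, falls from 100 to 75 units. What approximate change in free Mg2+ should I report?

I'll follow the probe through the experiment. On ice, esterases are slow, so the cationic ester has time to reach the mitochondria. On warming, it is cleaved to a much less permeant form that stays in the matrix. When FCCP collapses the potential, any remaining ester can leave, but the cleaved probe should remain. To explain the whole fall, about a quarter of the responding probe would have to escape, which is unlikely after washing and warm incubation, especially as the ester lacks the free carboxylate needed for good Mg2+ binding.

Next the probe experiences changing calcium. Could that masquerade as magnesium? The charged beta-diketone site binds Ca2+ only weakly, with a dissociation constant in the millimolar range or above, unlike the micromolar affinity of mag-fura-2. Taking roughly 10 mM for illustration, even 100 µM Ca2+ occupies only about 1% of the probe, against about 12% for resting Mg2+. Explaining the fall would require losing about three percentage points of equally bright complex. Calcium falls short even if it starts at the very top of its range, and resting mitochondria should be near the bottom.

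The matrix also acidifies, from roughly pH 8 towards 7. However, both the rhodamine fluorescence and this binding site should be fairly insensitive over that interval, so I would not expect much error there.

The corrected signal is therefore proportional to the Mg2+-bound fraction. That starts at 0.6/(4.5 + 0.6), or 0.118, and falls by a quarter to 0.088. Free Mg2+ is then 4.5 × 0.088/(1 − 0.088), or about 0.44 mM. I would report a fall of roughly 0.16 mM, from 0.60 to 0.44 mM, or about 27%, noting that the absolute values depend on the assumed resting concentration and dissociation constant.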